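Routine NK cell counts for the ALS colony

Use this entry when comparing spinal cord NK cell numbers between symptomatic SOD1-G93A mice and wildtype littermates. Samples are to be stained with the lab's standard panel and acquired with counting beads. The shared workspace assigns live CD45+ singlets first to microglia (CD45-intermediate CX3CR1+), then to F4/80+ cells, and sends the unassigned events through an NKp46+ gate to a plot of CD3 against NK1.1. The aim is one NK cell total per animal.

Take the CD3−NK1.1+ count from the final plot as it stands.

Extra work is needed when that quadrant is drawn directly on all CD45+ cells. With at least one set of antibodies, symptomatic SOD1-G93A cord has a higher frequency of NK1.1-stained microglia and other myeloid cells than wildtype cord. The finding varies among labs, so anyone using that shorter route should backgate their own events to look for them. Our workspace has already set those populations aside and required a second NK marker before the quadrant is reached.

1. Stain with the full standard panel, including viability dye and Fc block. The workspace needs every channel, and these two reagents limit signal from dead cells and Fc receptor binding.

2. Record the number of beads added and the fraction of the cord suspension stained. Both are needed to turn events into cell numbers.

3. Apply the day's compensation and load all files into the shared workspace. Using one hierarchy keeps the definition of an NK cell the same for both genotypes.

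4. Set the NK1.1 boundary with the fluorescence-minus-one tube, and confirm that spleen gives a clear positive population. This is ordinary quality control for a failed or weak stain.

5. Read the CD3−NK1.1+ quadrant, keeping its CD11b+ events. Mature NK cells express CD11b, so discarding them would produce an undercount.

6. Calculate NK cells recovered per cord as (NK events ÷ bead events) × beads added ÷ fraction of suspension stained. An absolute count avoids the shifts that changing microglial numbers can cause in a percentage of CD45+ cells.

7. Enter one value for each mouse, because the animal is the experimental unit. Compare the genotypes on those values, with no further myeloid correction.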